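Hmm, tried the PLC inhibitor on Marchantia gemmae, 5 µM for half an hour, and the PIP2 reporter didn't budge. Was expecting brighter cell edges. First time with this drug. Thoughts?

Assuming it's U73122, my first bet is that too little active drug reached the cells. It is poorly soluble, reacts with thiols and goes off in solution, and gemmae may not take it up readily. Make a fresh stock in dry DMSO, dilute it into plain liquid medium just before use, and check for precipitate. Try 5, 10 and 20 µM, following the same submerged gemmae for up to two hours. Run matched DMSO and the inactive analogue U73343 alongside, since off-target effects are common.

It's also possible that the drug worked and there was little to see. Resting PLC activity may be low, and a reporter that is already mostly at the membrane can't get much brighter there. Measure the membrane to cytosol ratio at fixed, unsaturated settings, because a modest shift is easy to miss by eye.

To separate these, include a biological readout, such as rhizoid elongation in gemmae grown for a day or two. If U73122 slows growth and U73343 doesn't, active drug is at least reaching the rhizoids, and their tips are a good place to look for reporter changes. Check with propidium iodide that treated cells are alive.

If the reporter still doesn't move, measure PIP2 biochemically or use a PLC mutant before concluding that PLC isn't involved.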